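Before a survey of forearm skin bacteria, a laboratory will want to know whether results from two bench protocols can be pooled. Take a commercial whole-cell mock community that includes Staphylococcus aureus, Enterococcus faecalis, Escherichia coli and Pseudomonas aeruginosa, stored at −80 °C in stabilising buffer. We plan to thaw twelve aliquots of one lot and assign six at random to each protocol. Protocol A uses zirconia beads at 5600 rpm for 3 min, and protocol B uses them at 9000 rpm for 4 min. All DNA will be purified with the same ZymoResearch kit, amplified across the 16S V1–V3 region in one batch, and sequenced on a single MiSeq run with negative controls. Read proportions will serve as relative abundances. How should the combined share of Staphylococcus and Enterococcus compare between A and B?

The combined share of Staphylococcus and Enterococcus should be higher under protocol B, with A tending to under-represent them, even though every aliquot starts with the same community.

Sequencing counts only DNA that has been released from cells, so we need to ask whether the protocols open all the species equally well. Escherichia and Pseudomonas are thin-walled Gram-negative rods that should lyse almost completely under either setting. Staphylococcus and Enterococcus are small cocci with thick peptidoglycan walls, and their recovery depends much more on mechanical force. Protocol B runs about 1.6 times as fast and a third longer, giving roughly twice as many cycles of agitation, with harder impacts. It should break more of the cocci, and because the proportions must sum to one, the Gram-negative share will fall correspondingly.

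This difference would disappear only if A already achieved nearly complete lysis, which we cannot assume at the lower speed. The size of the gap depends on the instrument and bead load, and the six replicates per protocol will measure it. Randomisation and the shared kit, PCR and sequencing run cannot cancel it, because lysis is the very step that differs.

Forearm skin is rich in tough Gram-positive bacteria, so the same bias could masquerade as a difference between people. We should compare both sets of results with the manufacturer's expected 16S composition and use the closer protocol throughout the survey, instead of pooling the two.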